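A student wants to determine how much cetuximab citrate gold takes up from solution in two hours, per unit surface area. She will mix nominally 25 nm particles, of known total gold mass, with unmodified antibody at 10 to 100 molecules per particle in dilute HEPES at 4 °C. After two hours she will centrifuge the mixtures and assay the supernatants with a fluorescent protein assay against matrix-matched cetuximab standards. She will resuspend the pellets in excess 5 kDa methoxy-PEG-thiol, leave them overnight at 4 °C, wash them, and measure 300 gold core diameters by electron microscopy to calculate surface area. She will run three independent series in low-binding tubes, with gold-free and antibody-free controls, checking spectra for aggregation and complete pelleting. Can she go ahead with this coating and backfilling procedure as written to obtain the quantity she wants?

The quantity she wants has two parts, the antibody removed from solution in two hours and the gold surface available to remove it. It helps to ask when each part becomes fixed.

The overnight backfill looks suspicious because thiols bind gold strongly and can displace adsorbed protein, although laboratories report mixed results on how much antibody is lost this way. That would matter if she wanted the antibody content of the finished particles. However, she collects the supernatant before adding any PEG. Antibody lost from the pellet afterwards cannot change what is in that sample, so displacement does not affect her result.

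Could the backfill alter the area instead? PEG-thiol at 4 °C should not appreciably resize 25 nm cores, and electron microscopy distinguishes dense gold from its organic coat. Losing some particles during washing is also harmless unless the loss strongly favours one size. She knows the starting gold mass, so she needs only the ratio of surface to volume from her 300 diameters, together with the density of gold.

The remaining risks concern the supernatant. Antibody sticking to plastic or sedimenting by itself would mimic uptake, but low-binding tubes limit the former and gold-free controls reveal both. Residual gold could quench fluorescence, and aggregation could hide surface, but her spectra check for these. Matched standards and antibody-free controls cover the assay background.

Finally, the depletion must be large enough to see. A 25 nm sphere has about 2,000 square nanometres of surface, enough for a few tens of antibodies depending on their orientation. Her range of 10 to 100 should therefore run from substantial depletion to near saturation. Precision will probably be poorest at the top, where she subtracts two larger numbers, and her three independent series will show that scatter. She need not demonstrate equilibrium, since her question specifies two hours.

We can be confident that the procedure measures the quantity she has defined. She can go ahead as written.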